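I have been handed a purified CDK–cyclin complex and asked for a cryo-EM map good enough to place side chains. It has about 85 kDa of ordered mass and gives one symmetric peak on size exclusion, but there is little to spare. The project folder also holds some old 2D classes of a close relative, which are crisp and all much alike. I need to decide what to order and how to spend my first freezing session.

A cryo-EM map is assembled from projections of particles frozen in whatever poses they took in a thin film. Small CDK–cyclins can nearly all take the same pose, probably by sticking to the air–water interface, and the map then smears along that view. Those matching classes are my warning. My tidy peak says nothing about orientation.

Could I just tilt later? One view tilted by θ fills a fraction sin θ of Fourier space, so 30° buys me half, through thicker ice. Detergent could cost several times more protein. I would rather change the poses with a peptide from the start.

1. I will order the established cryo-EM additive resembling the cyclin B1 amino terminus. It has 21 residues, five lysines, interspersed aliphatics, no aromatics and a charge near +4. Lookalikes are untested.
2. I will dilute the complex to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. On ice, I will add any ligand and 200 µM peptide, leaving the peptide out of one aliquot.
4. I will put 4 µL on plasma-cleaned R1.2/1.3 holey gold grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge.
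5. I will screen at least 500 movies per condition with live 2D classification and 3D refinement, comparing angular distributions and directional resolution. Only broad coverage and unstreaked density justify continuing.
6. I will budget tens of thousands of movies at 300 kV, with roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus.
7. I will ask whether leftover density, particularly in substrate grooves, is the additive.

Around 2.3 Å is possible, but the evidence is thin and the best dose unknown, so my control matters. If the bias survives, I will consider trimming flexible domains, then detergent or tilting.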